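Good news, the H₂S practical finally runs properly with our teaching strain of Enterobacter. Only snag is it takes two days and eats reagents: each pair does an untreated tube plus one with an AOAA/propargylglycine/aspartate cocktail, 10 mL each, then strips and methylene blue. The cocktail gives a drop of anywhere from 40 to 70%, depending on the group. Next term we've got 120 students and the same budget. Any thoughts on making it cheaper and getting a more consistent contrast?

I'd scale down to 1 mL and give students a ready-grown cell suspension, which cuts culture reagents by about 90% and should fit one session. Much of the spread probably comes from differences in inoculum, timing and sulfide loss, so central preparation helps with both problems.

Grow one batch with cysteine, wash it and resuspend it in phosphate buffer at pH 7.4 to an OD600 of about 1. Split it, and pretreat half with the cocktail at your current concentrations for 15 to 30 minutes. Students add fresh cysteine to about 1 mM, cap immediately and incubate at your usual temperature for 30 to 60 minutes. Sixty pairs need only about 75 mL of each suspension, including spare.

Keep methylene blue for the numbers, stopping with zinc acetate and using one class standard curve. Make the strips a front-bench demonstration, which also cuts lead waste. If you have few spectrophotometers, do the reverse and score strips against a photographed scale.

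Pilot it once in triplicate, choosing a time when the untreated signal is still rising, because saturation shrinks the contrast. In the same run, try each inhibitor alone and the cocktail without AOAA. AOAA can raise H₂S in some bacteria, probably by blocking the sulfide-consuming cysteine synthase CysK, so it could be weakening your contrast. That may not hold for your strain, so keep whichever treatment gives a large, steady drop most cheaply, bearing in mind that propargylglycine is probably your most expensive ingredient.

If washed cells give too little signal, use small overnight cultures from one inoculum. Finally, freeze single-use inhibitor aliquots and pool the class data, as even 40% is a convincing drop across 60 pairs.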